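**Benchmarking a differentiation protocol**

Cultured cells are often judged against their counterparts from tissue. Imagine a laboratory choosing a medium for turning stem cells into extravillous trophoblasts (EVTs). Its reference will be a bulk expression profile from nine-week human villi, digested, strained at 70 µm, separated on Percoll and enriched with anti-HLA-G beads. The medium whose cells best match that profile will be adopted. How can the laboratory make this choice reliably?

Inspect the reference eluate before lysing it, scoring about 600 Hoechst-stained objects and distinguishing multinucleated fragments from clumps. Such selections can retain CGB-rich pieces of syncytiotrophoblast, and a reference containing them could favor a medium that produces the wrong lineage.

If fragments appear, pick the smaller mononucleated cells by pipette under a microscope, confirm high HLA-G and MMP2, and compare their CGB with whole eluate by qPCR. Picking is workable for small samples but unproven in bulk. If fragments distort the profile, judge the media against a low-input reference made from picked cells.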